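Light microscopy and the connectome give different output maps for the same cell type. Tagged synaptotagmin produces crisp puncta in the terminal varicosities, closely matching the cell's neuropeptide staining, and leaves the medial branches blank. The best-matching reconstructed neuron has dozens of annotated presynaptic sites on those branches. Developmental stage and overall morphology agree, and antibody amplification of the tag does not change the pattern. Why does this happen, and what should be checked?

Most likely the tag is mainly following peptide-containing dense-core vesicles and missing small clear-vesicle synapses. The two pools are often separate, so crisp terminal puncta do not show that the blank branches lack outputs. EM annotation identifies active zones even when few vesicles surround them. Amplification cannot reveal a tag that never accumulates there. Assuming this is a fly neuron, I would check the following.

1. Confirm which synaptotagmin was tagged. Some isoforms favor dense-core vesicles, but even tagged Syt1, normally a clear-vesicle marker, can largely follow the peptide. This may vary by cell type, so compare nsyb::GFP with peptide staining. Medial nsyb::GFP without peptide suggests clear-vesicle output.
2. Inspect 10 to 20 medial sites in the raw EM, which is the quickest decisive check. Clustered clear vesicles or T-bars opposite postsynaptic specializations support real outputs, though T-bars can be rare in peptidergic cells. Sites with neither suggest false automated detections.
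3. Trace those branches back to the main neurite to exclude a merge error, then compare the contralateral cell and a second dataset. Check the next-best matches too, since similar-looking types can have different outputs.
4. Express Brp-short with a membrane marker, or use STaR to label Brp at endogenous levels, ideally in single cells. Medial puncta would confirm that synaptotagmin underreported the outputs.

If the sites hold up, the cell probably releases a fast transmitter medially and peptide mainly at the terminals, which may also make synapses, and both maps are worth reporting. To establish function, stimulate it while recording from a predicted medial partner.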